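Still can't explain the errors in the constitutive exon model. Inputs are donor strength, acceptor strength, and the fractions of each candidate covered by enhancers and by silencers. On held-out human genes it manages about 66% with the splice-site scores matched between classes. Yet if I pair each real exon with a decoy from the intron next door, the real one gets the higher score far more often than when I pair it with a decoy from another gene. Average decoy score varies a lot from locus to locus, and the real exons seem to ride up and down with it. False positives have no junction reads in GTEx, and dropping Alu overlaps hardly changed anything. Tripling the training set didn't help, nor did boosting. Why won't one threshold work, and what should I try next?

The likeliest cause is regional base composition, especially GC content. It shifts motif coverage in exons and neighbouring introns together, so each locus needs a different threshold. Real exons tend to have more enhancers and fewer silencers than their own flanks, while most decoys resemble theirs. None of your four inputs describes that background directly, which explains why more data and boosting didn't help.

1. Plot mean decoy score per locus against intronic GC and T content. A strong trend would support this, as would better discrimination when you pair across genes matched for composition.
2. Measure enhancer and silencer coverage separately in each candidate (De), trimming 3 bases from each end, and in 100 intronic bases from each side, pooled (Di). Exclude other exons, and skip the 20 bases before the acceptor and 6 after the donor to avoid splice signals.
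3. Refit logistic regression with (De − Di)/max(De, Di) for both motif classes, using zero if both densities are zero. Expect more gain from silencers. Keep your original inputs and add flank GC. Build these identically for exons and decoys.
4. Test against your current model on held-out chromosomes, since the combined gain is uncertain, checking whether the gap between local and cross-gene pairing shrinks and one threshold works across GC bins. Compare pairwise win rates with AUC, since they aren't equivalent to accuracy.

Keep Alu overlaps separate, because antisense copies are silencer-poor and show exon-like contrast even when unspliced.

If the flank estimates are noisy, try widening them, though this may dilute the local contrast. If locus offsets persist, subtract the median score of other nearby candidates, chosen without using their labels. Your current local win rate is a rough guide to the AUC that removing those offsets could deliver.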